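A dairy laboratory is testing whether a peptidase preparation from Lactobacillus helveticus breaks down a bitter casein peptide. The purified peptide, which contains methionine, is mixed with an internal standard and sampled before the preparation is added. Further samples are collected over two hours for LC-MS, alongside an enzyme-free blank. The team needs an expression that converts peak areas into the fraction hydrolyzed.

Equating parent loss with hydrolysis overcounts by whatever has merely oxidized, potentially almost half the peptide. Starting material becomes unmodified (U), oxidized full-length (O) or cleaved (C), so U₀ + O₀ = U + O + C. Parent loss therefore equals C + (O − O₀).

The blank cannot be trusted to supply O, since the preparation might alter oxidation. Record it in every sample, at 15.999/z above the parent per oxygen.

Given similar molar responses, R = (parent area + oxidized areas)/standard area is proportional to U + O. Hence the fraction hydrolyzed is 1 − R(t)/R(0).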